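When does a routine setting choose the winner? Consider grid cells, neurons whose joint activity traces a doughnut shape. Keep only their most active moments, and recordings show that shape better than simulations lacking brain rhythms. Pick moments randomly, and the simulations win. High activity probably marks dependable rhythmic peaks in the recordings and mere chance in the simulations.

The general point is that inputs of different origin can respond oppositely to one adjustment. Finding the best setting for one tells you little about the other.

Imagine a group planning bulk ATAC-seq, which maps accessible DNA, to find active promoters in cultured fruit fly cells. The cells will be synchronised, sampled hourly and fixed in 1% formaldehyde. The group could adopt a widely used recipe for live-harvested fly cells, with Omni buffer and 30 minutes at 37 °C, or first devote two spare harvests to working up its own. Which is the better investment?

Fresh and fixed nuclei are the two kinds of input, and reaction temperature stands where the sampling rule stood. The resemblance is one of logic only, but it warns that the popular recipe could blur promoters and make the fixed time course look uninformative.

The second course is better, because of a particular fact about human lymphoblastoid nuclei. Heating the reaction to 55 °C reduces enrichment at transcription start sites when they are fresh, yet improves it by about half when they are fixed. It also brings more mitochondrial reads and slightly less enhancer coverage. Flies may differ, so the group should split each spare harvest between 37 °C and 55 °C and compare enrichment, mitochondrial fraction and reads in pooled peaks. Grid-cell analysts can report both rules, but a time course needs one temperature throughout. If the promoter gain holds, that should be 55 °C.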